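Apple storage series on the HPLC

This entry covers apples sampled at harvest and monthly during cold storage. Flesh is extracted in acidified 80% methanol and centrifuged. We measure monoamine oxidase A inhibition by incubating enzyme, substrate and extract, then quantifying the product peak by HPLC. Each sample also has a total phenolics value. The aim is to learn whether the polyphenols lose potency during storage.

Check the extracts for protein and separate it before comparing months. Apple thaumatin-like protein stays soluble through this extraction, and its fraction inhibits the enzyme. HPLC detection offers no protection, because inhibition happens before injection.

1. Load the equivalent of 20–35 mg of flesh on a reducing 15% SDS gel beside sample buffer alone. Stain with Coomassie and inspect near 33 kDa. Bradford alone is unreliable because polyphenols interfere.
2. Apply 1 mL of each positive extract to a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. These conditions keep protein folded for assay. Expect it near 0.6 column volumes.
3. Collect past 1.3 volumes, since phenolics cling to the resin. Release the remainder with 1 mL of 1 M NaOH and neutralise promptly to limit degradation.
4. Repeat the gel and phenolics measurement on the pools to verify removal and establish doses.
5. Test crude, protein and polyphenol samples against matched blanks at every time point. Activities may not add, so subtraction cannot replace measurement.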